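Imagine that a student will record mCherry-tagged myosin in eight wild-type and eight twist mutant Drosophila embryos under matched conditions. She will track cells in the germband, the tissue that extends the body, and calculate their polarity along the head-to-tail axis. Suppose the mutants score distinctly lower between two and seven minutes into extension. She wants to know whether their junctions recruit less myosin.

**Question 1. Does the lower score settle the matter?**

No. The score is A·cos(2δ), with A the polarity amplitude and δ its angle from the body axis. At 30°, half the score disappears without any myosin loss. In the germband, alignment differences enlarge the gap between these genotypes until roughly ten minutes into extension.

**Question 2. What should she calculate?**

After excluding cell corners and computationally unstretching the cells, she should extract the period-2 Fourier component of each cell's perimeter intensity. This yields A and the angle. She should compare A, its rate over a two-minute window centred on each frame, and absolute δ, using embryos as replicates. Signed angles would cancel.

**Question 3. How should she interpret the outcome?**

Removing the projection leaves no clear amplitude gap in this tissue, although wild-type amplitude briefly rises a little faster, so slight extra recruitment remains possible. Outcomes differ from lab to lab, and she must check hers. A smaller gap with differing misalignment warrants reporting an alignment effect, with confidence intervals for amplitude. If amplitude or rate differs, she should also measure myosin density on back-to-belly junctions.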